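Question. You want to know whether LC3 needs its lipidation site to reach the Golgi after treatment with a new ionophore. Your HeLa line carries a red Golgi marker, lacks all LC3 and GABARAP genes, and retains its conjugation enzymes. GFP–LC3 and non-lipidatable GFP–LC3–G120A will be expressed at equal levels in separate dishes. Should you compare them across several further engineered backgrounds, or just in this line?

Model answer. Judging a weakened protein inside a living cell can mislead, because a stronger native version may take the available sites. This is possibly why G120A can stay diffuse in wild-type cells under a stimulus that recruits it in ATG5 knockouts. Such masking needs lipidated LC3, or a relative, in the same cell as the mutant. This line makes none of its own, and the normal reporter is in another dish.

Use just this line. Treat each reporter with vehicle or ionophore, count puncta on the Golgi, and subtract the corresponding vehicle value. If GFP–LC3 is recruited and G120A is not, draw the usual conclusion that recruitment needs the lipidation site.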